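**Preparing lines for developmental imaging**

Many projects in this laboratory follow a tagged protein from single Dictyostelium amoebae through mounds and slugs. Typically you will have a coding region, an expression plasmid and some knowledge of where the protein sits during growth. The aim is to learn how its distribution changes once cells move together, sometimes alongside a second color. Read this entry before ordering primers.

1. **Place mNeonGreen ahead of the linker and partner, if the partner allows it.** The customary reverse order exposes mNeonGreen's C-terminus, which works during growth but can cost most of the signal in slugs.
2. **Use Achilles for a last-position tag or an unfused marker.** It stays bright through the slug stage and works with GFP optics.
3. **Choose coaA for evenness.** It is more uniform than act15 in slugs, although it cannot cure the fading.
4. **Take mScarlet-I or mTurquoise2 as additional colors.** Fusions to mCherry or mTagBFP2 may clump.
5. **Test both orientations against Achilles under matched conditions.** Reports from other labs are inconsistent, and reordering is a demonstrated remedy only for Lifeact.
6. **Quantify what survives development.** Sample the anterior and posterior of about ten slugs per construct, subtract background, and divide their median by that of growing cells. Falling well below Achilles suggests a tag problem.
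7. **Examine whole slugs before mixing in unlabeled cells.** Dilution hides widespread signal loss.
8. **Check for aggregates and compare with an independent marker.** Brightness does not guarantee correct localization.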